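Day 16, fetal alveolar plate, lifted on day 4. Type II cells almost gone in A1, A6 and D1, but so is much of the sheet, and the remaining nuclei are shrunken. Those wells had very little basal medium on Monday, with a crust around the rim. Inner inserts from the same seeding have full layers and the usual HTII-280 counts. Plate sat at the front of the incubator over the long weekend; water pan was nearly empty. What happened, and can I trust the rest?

Those wells almost certainly dried out. All three are corners, where evaporation is fastest, and the crust is dried medium. With the pan nearly empty, the cells were left in concentrated medium or lost contact with it altogether. Sheet loss and shrunken nuclei point to general cell death, so I'll exclude these inserts and draw no conclusions about type II differentiation from them.

The inner inserts are probably fine, given their full layers and usual HTII-280 counts. Before pooling the rest, I'll do the following:

- I'll inspect D6 and the other edge wells, excluding any with crust, low volume or patchy layers, regardless of their marker counts.
- If Monday's medium was saved, I'll compare its osmolality with fresh medium. A rise of more than about 10% would make me wary of that well.
- I'll treat weekend cytokine and stress gene readouts as provisional, since evaporation concentrates analytes and can stress cells that look normal.
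- I'll check whether the losses fell mostly in one treatment group, and repeat that comparison if so.

For the next plate, I'll keep inserts in the inner wells, fill the outer ones with sterile PBS and use the back of the shelf. Before long weekends, I'll top up the pan, feed last thing and arrange a feed partway through.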